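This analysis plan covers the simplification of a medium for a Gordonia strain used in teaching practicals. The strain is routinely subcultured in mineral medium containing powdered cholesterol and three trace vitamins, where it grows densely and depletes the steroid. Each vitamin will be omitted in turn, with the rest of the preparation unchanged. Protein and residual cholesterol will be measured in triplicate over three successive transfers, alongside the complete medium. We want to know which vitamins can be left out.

Each omission will be compared directly with the complete medium, using the usual cholesterol powder.

Failure to grow on a steroid is ambiguous when the delivery has never been shown to work for that strain and that compound. Such negatives call for testing without carrier, with methyl-β-cyclodextrin and with tyloxapol. Here the same strain already grows on the same steroid supplied in the same way, so no carrier series is needed.

Net growth will be calculated as protein with cholesterol minus protein in the matching cholesterol-free culture. The fraction removed will be 1 − (cholesterol in culture ÷ cholesterol in uninoculated medium), measured in whole-culture extracts. Both will be reported as means with standard deviations. Decisions will rest on the third transfer, when vitamins carried over with the inoculum are most dilute.

A vitamin will be dropped if growth and removal remain comparable to those in complete medium. If its omission reproducibly reduces growth while the complete medium performs normally, it will be retained. The final simplified recipe will be confirmed before classroom use.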